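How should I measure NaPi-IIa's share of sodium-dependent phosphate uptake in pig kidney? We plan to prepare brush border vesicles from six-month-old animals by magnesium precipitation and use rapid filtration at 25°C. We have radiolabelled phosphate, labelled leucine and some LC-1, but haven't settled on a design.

Best answer: You want to single out one protein among relatives that handle the same substrate. Inhibitors often catch the relatives too, and their effects get booked to the advertised target. Aminooxyacetate, meant to stop bacteria making sulfide, can actually raise it, probably by inhibiting kindred enzymes that consume it.

Your relatives all import phosphate, so the error would be an overestimate. LC-1, though published against NaPi-IIa, also blocks NaPi-IIb and NaPi-IIc, adding roughly 20–40 percentage points in human vesicles. In pigs that is only a suspicion.

To check, run vehicle, NaPi-IIa-selective BAY-767 and LC-1 side by side, titrating from 1 nM to 100 µM and subtracting uptake in KCl. Confirm selectivity on the three expressed pig transporters. Then assign the BAY-767 drop to NaPi-IIa, LC-1's further drop to NaPi-IIb/c, and the remainder to other families.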